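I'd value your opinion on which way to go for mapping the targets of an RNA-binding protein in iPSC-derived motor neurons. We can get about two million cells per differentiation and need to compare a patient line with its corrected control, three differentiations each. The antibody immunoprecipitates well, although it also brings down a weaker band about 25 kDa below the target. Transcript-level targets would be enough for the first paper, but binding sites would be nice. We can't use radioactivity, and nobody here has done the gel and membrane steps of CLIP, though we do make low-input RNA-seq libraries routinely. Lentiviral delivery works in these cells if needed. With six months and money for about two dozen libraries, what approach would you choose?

I'd use an RNA-editing fusion such as STAMP (APOBEC1) or HyperTRIBE (ADAR). It suits your cell numbers and RNA-seq experience, and avoids the second band, which could contaminate RIP or gel-free CLIP with another protein's targets.

Deliver an inducible fusion by lentivirus, aim for near-endogenous expression, check localisation and induce for 24 to 72 hours. If the patient mutation is in this protein, give each line its matching allele. Start cloning now, and test for silencing in neurons early.

Spend twelve libraries on fusion and enzyme-only controls across both lines and all three differentiations, six on untransduced cells to exclude variants and background editing, and six on a pilot and repeats. Aim for 40 to 50 million reads each, using full-length coverage and rRNA depletion if the protein binds introns. Compare edit fractions only at well-covered sites, and match fusion levels between lines, since unequal expression mimics altered binding.

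You'll get target transcripts and rough regions rather than precise sites. If those become essential, send material to an experienced eCLIP lab, although the lower band's RNA smear could overlap your target's. If the fusion mislocalises or edits poorly by month two, fall back on RIP-seq with inputs and IgG, provided knockdown shows that the lower band is a fragment or isoform of your protein.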